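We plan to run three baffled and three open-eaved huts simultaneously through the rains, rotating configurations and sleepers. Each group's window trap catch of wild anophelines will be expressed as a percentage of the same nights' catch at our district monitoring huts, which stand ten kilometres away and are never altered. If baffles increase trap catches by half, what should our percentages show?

Rain will make mosquito numbers swing, but both groups run on the same nights and so share the swings.

Percentages do call for a look at the yardstick, because one that shortens under treatment manufactures an increase. Some drugs lower the total amount of the protein AKT, for example, inflating whatever is divided by it. In hut work, baffles can reduce the room catch, possibly by limiting entry, and so boost a percentage with nothing extra trapped. Groups report differing results, so check for that when a baffled hut contributes to your denominator.

None contributes to yours. Both trap catches are divided by one number, from huts that the baffles cannot affect, so the ratio of your percentages equals the ratio of your trap catches. Expect the baffled figure to be one and a half times the open one, say 60% against 40%, apart from sampling error, and analyse it as you intended.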